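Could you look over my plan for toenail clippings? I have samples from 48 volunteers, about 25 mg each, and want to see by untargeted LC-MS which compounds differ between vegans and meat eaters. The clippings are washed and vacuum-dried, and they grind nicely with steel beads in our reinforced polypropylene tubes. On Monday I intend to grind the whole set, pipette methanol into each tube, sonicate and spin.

Add one step before the methanol. Steel beads scratch even reinforced tubes, and solvent draws contaminants from the damaged plastic. These can suppress nail signals, which blank filtering cannot bring back.

Tip each dry powder into a clean, tared tube, leaving the beads behind, without scraping or rinsing. Weigh it, extract it there, and divide every intensity by that mass to correct for the powder you lose.

Evidence on the size of the benefit is limited, so first compare the background of blanks extracted in milled tubes with that of blanks given a mock transfer.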